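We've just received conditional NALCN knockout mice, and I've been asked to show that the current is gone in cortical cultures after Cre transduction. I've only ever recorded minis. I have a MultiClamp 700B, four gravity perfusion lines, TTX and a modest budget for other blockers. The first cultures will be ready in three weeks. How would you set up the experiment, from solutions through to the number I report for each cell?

I'd report the sodium-dependent holding current at −70 mV in pA/pF, with the low-calcium response at −70 and −100 mV as a second measure. Transduce sister cultures with Cre-GFP or GFP virus around DIV 3 and record blind around DIV 14. Practise on wild-type cultures meanwhile.

For the bath, use (mM) 140 NaCl, 4 KCl, 2 CaCl2, 1 MgCl2, 10 HEPES and 10 glucose, pH 7.4. Add 1 µM TTX, 2 mM CsCl for Ih, 10 µM NBQX, 50 µM D-AP5 and 100 µM picrotoxin. Fill 3 to 5 MΩ pipettes with 125 Cs methanesulfonate, 10 CsCl, 10 HEPES, 5 EGTA, 4 MgATP and 0.3 NaGTP, pH 7.25.

Your four lines are normal, 0.1 mM calcium, and each with NMDG replacing sodium. Ground through a 3 M KCl agar bridge. Wait three minutes after break-in, then run normal, NMDG, normal, low calcium, low-calcium NMDG and normal, each to a plateau. Your mini settings will do, with any high-pass filtering and leak subtraction off. Reject cells whose access exceeds 25 MΩ or whose baseline doesn't recover.

Low calcium may also recruit an outward current that masks NALCN near rest, possibly despite caesium. At each plateau, add 50 ms steps from −100 to −50 mV, averaging the last 5 ms. If low calcium minus normal reverses well below 0 mV in controls, rely on −100 mV for that measure.

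Average each plateau's last ten seconds before the steps, subtract NMDG from the flanking normal values, and divide by capacitance. Expect roughly tens of picoamps in controls and some remainder in knockouts, since seals also pass sodium. Aim for 15 cells per group across at least three cultures, confirming deletion by qPCR.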